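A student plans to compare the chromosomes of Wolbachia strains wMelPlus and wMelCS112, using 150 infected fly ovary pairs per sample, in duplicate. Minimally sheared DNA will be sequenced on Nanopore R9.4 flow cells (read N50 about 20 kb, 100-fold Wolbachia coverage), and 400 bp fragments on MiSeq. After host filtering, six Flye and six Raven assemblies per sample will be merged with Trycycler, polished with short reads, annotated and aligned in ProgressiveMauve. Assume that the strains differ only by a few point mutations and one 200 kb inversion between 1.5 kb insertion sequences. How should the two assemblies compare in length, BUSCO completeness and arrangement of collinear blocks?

Long-read assemblers resolve a repeat by using reads that cross it and reach unique sequence on both sides. A false inversion could arise if reads were too short to distinguish the insertion sequence copies. Here, however, the repeats are only 1.5 kb, against a read N50 of about 20 kb, so at 100-fold coverage dozens of reads should span each junction and fix its orientation. Trycycler's reconciliation of twelve assemblies from two programs further guards against occasional misjoins, while short-read polishing corrects most Nanopore base errors.

Each strain should therefore yield one circular chromosome of roughly 1.27 Mb, with virtually identical lengths, because an inversion neither adds nor removes DNA. BUSCO completeness should also be the same or nearly so, since breakpoints in insertion sequences leave conserved genes intact and a few point mutations are unlikely to disrupt one.

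With both chromosomes set to the same strand and a common start outside the inversion, ProgressiveMauve should show three collinear blocks: two in matching orientation, flanking a reversed 200 kb block bounded by the insertion sequences.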